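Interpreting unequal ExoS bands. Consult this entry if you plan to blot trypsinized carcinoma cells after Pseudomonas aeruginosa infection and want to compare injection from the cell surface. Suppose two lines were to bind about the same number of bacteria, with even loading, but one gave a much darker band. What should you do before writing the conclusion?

Count internal and external bacteria separately in both lines. On parallel slides, label external bacteria with anti-lipopolysaccharide antibody, fix, permeabilize, and label all bacteria in another color. Unpermeabilized wells should show double labeling throughout. For each strain, score about 150 cells per condition over several infections, counting second-color-only bacteria as internal. If the darker band consistently accompanies more internal bacteria, even at low counts, the blot is ambiguous.

Equal binding can conceal several-fold differences in uptake, with protected ExoS generally following uptake. This is established in rat MTC and MTLn3 cells with plasmid-expressed ExoS, and should be checked in other pairs.

The reason is unsettled. Trypsin would spare ExoS from internal bacteria, and they do visibly secrete the GAP-inactive form, but their share of the band is unknown. Alternatively, greater host Rho/ROCK activity may boost uptake and surface injection independently. Your next step is the same under either explanation.

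Report protected, cell-associated ExoS and the counts, without dividing one by the other. Leave the route unassigned unless internal bacteria are essentially absent from both lines and binding and viability match.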